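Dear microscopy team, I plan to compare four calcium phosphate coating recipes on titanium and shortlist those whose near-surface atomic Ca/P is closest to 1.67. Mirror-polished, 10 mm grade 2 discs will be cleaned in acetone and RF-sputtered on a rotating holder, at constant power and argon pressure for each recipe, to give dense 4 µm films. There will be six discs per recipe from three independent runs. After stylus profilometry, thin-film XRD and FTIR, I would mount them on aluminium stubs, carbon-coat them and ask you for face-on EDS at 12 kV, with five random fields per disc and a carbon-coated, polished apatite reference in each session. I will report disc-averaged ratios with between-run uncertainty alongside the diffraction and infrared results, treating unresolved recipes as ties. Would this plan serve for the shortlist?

My first question is whether the beam would stay inside the coating, since routine EDS corrections assume a uniform material throughout the sampled volume. At 12 kV in dense calcium phosphate, I roughly estimate an electron range of 1 to 1.5 µm. That sits comfortably within a 4 µm film, even if the deposit is somewhat less dense than crystalline apatite, so the titanium is unlikely to distort the ratio. The voltage is also about three times the calcium K excitation threshold, which excites both elements well, and their lines are cleanly separated.

Next I wonder about geometry and charging. Phosphorus X-rays are absorbed more strongly than calcium X-rays, so roughness or porosity could masquerade as a difference between recipes. Dense films on mirror-polished discs largely remove that concern, and carbon coating with normal stub grounding should control charging. Carbon also avoids the overlap that gold or platinum would introduce near phosphorus. Calcium phosphates can change under a stationary, intense beam, but collecting over fields spreads the dose, while the similarly coated apatite reference should expose calibration bias or drift between sessions.

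Sputtering can shift Ca/P away from the target composition, often through phosphorus loss, but that is part of what you are measuring. Rotation limits lateral variation, and constant deposition conditions make strong depth gradients less likely. In any case, your criterion concerns the near-surface material, which is what this measurement samples on a micrometre scale.

Could a ratio near 1.67 mislead you? An amorphous film or a phase mixture could give that value without being hydroxyapatite, but you are shortlisting by composition and reporting XRD and FTIR alongside it. EDS may also struggle to separate recipes differing by a few percent, which your between-run uncertainty and allowance for ties accommodate.

I am fairly confident that the risk of a misleading shortlist is low, because the film thickness, beam energy and reference all suit the question. I would go ahead as planned.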